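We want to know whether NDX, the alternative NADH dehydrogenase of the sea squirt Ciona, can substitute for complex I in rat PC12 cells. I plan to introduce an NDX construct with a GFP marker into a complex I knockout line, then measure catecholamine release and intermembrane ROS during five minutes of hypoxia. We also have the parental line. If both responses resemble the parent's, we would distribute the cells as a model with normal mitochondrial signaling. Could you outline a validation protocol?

Your protocol needs to cover the matrix as well. In mouse glomus cells lacking complex I, yeast NDI1 restores oxygen sensing and the intermembrane ROS rise, yet changes the matrix response to acute hypoxia from a fall to a rise. This may reflect reduced ubiquinone accumulating and slowing or reversing that enzyme. NDX in PC12 cells could go either way, and I wouldn't trust its orientation to tell you which compartment to watch.

1. Rebuild the construct without GFP, whose fluorescence would overlap with the redox probe's. A drug resistance marker will do.

2. Prepare parental and knockout cells, each with and without NDX. Parental cells without NDX define normal. Treat those with NDX as an experimental group, since NDI1 produces its reversal even when complex I is present.

3. Split each group, expressing matrix-targeted roGFP in one set and intermembrane-targeted roGFP in the other. Check their localization.

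4. Perfuse with oxygenated solution and collect images at 400 and 484 nm excitation. Subtract background and divide the first intensity by the second. This ratio increases as the probe oxidizes.

5. Once the baseline is steady, apply your five minutes of hypoxia, then keep recording through reoxygenation.

6. Finish with 0.1 mM hydrogen peroxide. Interpret only recordings in which the probe responds.

7. For each compartment, determine whether hypoxia moves the ratio up or down, and compare with the parental reference. Then compare each line with and without NDX to distinguish effects of the enzyme from effects of the knockout.

8. Measure catecholamine release under the same conditions to assess function.

If release recovers and both compartments match the parent, distribute the line as validated for this exposure and use your intermembrane assay routinely. If release recovers but either compartment differs, distribute it as a functional rescue with altered redox signaling, naming the compartment and the direction of change.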